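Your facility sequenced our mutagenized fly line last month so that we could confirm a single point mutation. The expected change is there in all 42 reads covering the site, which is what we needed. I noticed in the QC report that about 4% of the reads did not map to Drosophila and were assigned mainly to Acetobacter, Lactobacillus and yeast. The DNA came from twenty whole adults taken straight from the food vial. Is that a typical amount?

Yes, 4% is entirely typical for whole adults taken straight from food. Acetobacter and Lactobacillus are the usual gut bacteria of laboratory flies, and yeast comes from their diet, so you are seeing what was in and on the animals. It doesn't suggest a problem with the stock or the DNA preparation.

Those reads have no bearing on your result. With the expected change in all 42 reads, the mutation is confirmed and the sample looks homozygous, so you can go ahead without resequencing.

If you ever want fewer microbial reads, extracting from heads is the easiest way, but at this level it isn't worth the effort.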